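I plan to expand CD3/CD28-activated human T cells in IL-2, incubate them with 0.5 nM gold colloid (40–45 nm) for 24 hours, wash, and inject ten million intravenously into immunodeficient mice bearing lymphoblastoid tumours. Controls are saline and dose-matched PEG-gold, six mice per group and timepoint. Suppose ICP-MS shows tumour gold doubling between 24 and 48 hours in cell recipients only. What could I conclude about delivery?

We start with the carriers: could loading kill them or stop them migrating? Gold of this size is fairly inert, and activated T cells generally tolerate a day's exposure at this concentration. For damage to explain our result, dead cells or released gold would have to accumulate in tumour during the second day. Such material mostly goes to liver and spleen, and quickly. Partial impairment would reduce delivery, so it is a poor explanation for a rise. Viability and chemotaxis checks against unloaded cells would tell us whether we are losing efficiency.

Next, ICP-MS counts gold wherever it sits, so could we be seeing passive leakage or trapped blood? Our PEG-gold arm tests passive accumulation with particles designed to circulate well, and it shows no comparable rise. Bare particles shed from cells should circulate less well, and blood-borne gold is unlikely to double that late. Meanwhile, the timing suits T cells, which lodge first in the lungs and redistribute over the next day or two.

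Provided the values are clearly above the saline background, we can conclude that the loaded cells deliver gold to the tumour, most likely by continued migration between 24 and 48 hours. To claim better delivery than PEG-gold, we compare absolute percent injected dose per gram, since PEG-gold could have plateaued earlier at a higher level. The result doesn't establish antigen-specific homing or that the gold remains inside living T cells. Human CD3 staining alongside gold imaging would show whether the two are still together.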